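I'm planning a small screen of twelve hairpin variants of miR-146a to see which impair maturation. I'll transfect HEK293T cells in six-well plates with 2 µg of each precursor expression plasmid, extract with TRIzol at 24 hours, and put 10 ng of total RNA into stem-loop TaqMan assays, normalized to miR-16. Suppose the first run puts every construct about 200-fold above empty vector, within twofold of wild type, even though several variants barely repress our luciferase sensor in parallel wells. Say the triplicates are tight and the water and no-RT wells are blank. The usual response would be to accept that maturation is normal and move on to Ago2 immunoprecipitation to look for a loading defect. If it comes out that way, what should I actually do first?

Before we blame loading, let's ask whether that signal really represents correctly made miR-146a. A convincing negative control would contain everything in our samples except the mature miRNA, and would go through every step. Water has no template, empty vector has no added hairpin sequence, and the no-RT wells skip an enzyme. None shows what hairpin plasmid does in the complete reaction, although we transfected 2 µg and never digested the DNA in our extracts.

We might reasonably expect an assay built for short RNA to ignore plasmid, and the design alone cannot settle that. It took experiment to show otherwise, and the evidence is still limited. Plasmid carries through TRIzol and can read as abundant mature miRNA, mostly in a way that depends on reverse transcription, so the no-RT wells can look clean. We do not yet know how much of our 200-fold rise arises this way, but it could conceal the very defects we are screening for.

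Let's first digest 5 µg of each extract with 4 units of RNase-free DNase I for an hour at 37°C, inactivate it, and assay 10 ng beside a mock-treated aliquot. A target signal that comes up later after digestion, relative to miR-16, reveals DNA interference, with each cycle representing about twofold. We then rank the variants against wild type using the digested samples, and pursue loading only for poor repressors whose levels remain normal.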